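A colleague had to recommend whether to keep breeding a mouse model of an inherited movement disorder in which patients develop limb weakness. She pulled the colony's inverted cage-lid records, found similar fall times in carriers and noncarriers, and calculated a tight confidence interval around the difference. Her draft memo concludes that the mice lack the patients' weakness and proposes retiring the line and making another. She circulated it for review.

Records like these come from someone turning over a lid and running a stopwatch until the mouse drops or a minute passes. What happens in between is seldom written down. Healthy mice usually explore. Impaired mice may hardly move, hang their hind paws over the bars and loop their tails around the wire, lasting just as long.

The memo's interval therefore limits the difference in lid time while saying little about the size of a strength deficit. The line should be kept until the following work is done.

First, film some carriers and noncarriers on the lid with feet and tails visible. Compare latency, time spent moving, hooking and wrapping. Different holding styles, or mostly maximum times, call for a harder task. If the decision cannot wait for this pilot, schedule both tests together.

Second, secure a metal rod of 3 mm diameter and about 90 cm length between two posts, approximately 60 cm over padding. Mice must be unable to walk on it. Healthy animals typically haul up their hindquarters and proceed upside down, while impaired ones are left hanging by their forelimbs.

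Third, let each mouse take hold, release it and time the fall, stopping at 60 seconds. Do this three times, recording hind paw lifting, travel and arrival at a post. Count arrival as success so that escapes are not mistaken for early falls.

Fourth, analyze the trials individually, since noncarriers alone may improve. Use Welch's test for unequal variances, or censor successes if they are plentiful.

Finally, confirm that most noncarriers cope after practice and that the videos bear out the times. Beam slips can corroborate a deficit, but a good rotarod record cannot dismiss one.

The compensation has been described only qualitatively, in one line, and rod failure also reflects coordination and trunk control. The carriers may yet prove normal, but the memo should currently call their strength unresolved.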